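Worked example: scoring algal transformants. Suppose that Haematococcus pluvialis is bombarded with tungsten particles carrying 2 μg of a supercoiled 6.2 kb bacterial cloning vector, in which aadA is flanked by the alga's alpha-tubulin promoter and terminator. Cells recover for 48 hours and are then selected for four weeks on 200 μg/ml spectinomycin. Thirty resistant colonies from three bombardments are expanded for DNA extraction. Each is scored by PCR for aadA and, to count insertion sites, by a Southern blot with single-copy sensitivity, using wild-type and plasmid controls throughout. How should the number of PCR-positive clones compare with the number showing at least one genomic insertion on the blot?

PCR detects aadA wherever it resides, whereas a Southern blot of suitably digested DNA reveals insertions as junction fragments whose sizes depend on the neighbouring genomic sequence. The two counts could therefore differ if free plasmid were still present when the DNA was extracted.

For that to happen, the plasmid would have to replicate in the alga. This vector has a bacterial origin, and the tubulin sequences only drive expression. Growing one cell into a colony and then into a culture for extraction takes roughly twenty or more doublings, which dilutes unreplicated DNA about a millionfold, even before degradation. Transient expression cannot sustain that growth under selection, so the clones that keep aadA are those that have integrated it. Any spontaneous resistant mutant would be negative in both tests, and the blot is sensitive enough to detect a single insertion.

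The two numbers should be the same, or very nearly so. If all thirty clones are PCR-positive, we expect essentially all thirty to show at least one insertion, with some showing several.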